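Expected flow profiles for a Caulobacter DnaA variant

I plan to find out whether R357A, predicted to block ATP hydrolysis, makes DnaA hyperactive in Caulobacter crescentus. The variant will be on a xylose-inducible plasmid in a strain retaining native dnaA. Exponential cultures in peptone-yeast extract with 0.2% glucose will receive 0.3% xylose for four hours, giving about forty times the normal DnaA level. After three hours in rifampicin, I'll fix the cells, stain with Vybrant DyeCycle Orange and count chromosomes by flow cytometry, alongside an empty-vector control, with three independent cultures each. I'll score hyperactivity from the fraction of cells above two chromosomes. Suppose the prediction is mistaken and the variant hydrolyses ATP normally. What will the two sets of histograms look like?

Let's draw the control first. Rifampicin blocks new initiation while existing forks finish, and Caulobacter normally initiates once per cycle. We therefore get peaks at one and two chromosomes, with almost nothing beyond.

Now we give the other strain a variant that hydrolyses ATP normally. We have still raised DnaA about fortyfold, so can the cell contain that much? Hydrolysis, proteolysis and CtrA repression of the origin could buffer a modest excess. However, newly made DnaA preferentially binds ATP, and at this abundance, even if only a tenth were active, we would have roughly four times the entire normal pool. Four hours spans two or more generations, leaving plenty of opportunity for extra firing.

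So we should expect the histograms to differ even though the prediction is wrong. The variant cultures will probably show a depleted one-chromosome peak and a clear population above two, as extra peaks or a smear, with some elongated cells. Your score would wrongly call that hyperactivity. We need wild-type DnaA on the same plasmid, with matched protein levels confirmed by immunoblot, preferably at lower induction too. A normally behaving variant will match that strain, and only an excess over it implicates R357A.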